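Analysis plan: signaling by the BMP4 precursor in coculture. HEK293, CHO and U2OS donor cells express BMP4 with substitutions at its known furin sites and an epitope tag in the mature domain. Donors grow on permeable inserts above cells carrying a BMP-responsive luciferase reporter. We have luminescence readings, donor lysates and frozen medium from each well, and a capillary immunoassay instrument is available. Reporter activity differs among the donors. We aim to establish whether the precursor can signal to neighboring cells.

The deciding analysis will be the form of BMP4 in each coculture's medium. Luciferase cannot identify which form activated it, and a mutant that resists one line's proteases may be cut by another's. GDF15 R193A escapes in this way in Caco-2. Evidence for that is limited and does not show how BMP4 behaves, so we will check directly.

1. We will scan the complete precursor, including the mature domain, for two arginines separated by two residues. Matches are only candidates, because folding may hide them.

2. We will predict product masses at 0.11 kDa per residue, plus tag and glycans, and confirm that each retains the epitope. A cut near the usual junction may be indistinguishable from normal maturation.

3. We will prepare empty-vector, wild-type and mutant donors for all three lines. Any line shown to keep the mutant intact will serve as a reference in later runs.

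4. We will analyze reduced coculture medium by capillary immunoassay, detecting the tag within its linear range. Wild type will locate the mature peak. Lysates will serve only to confirm expression, since they can look unprocessed while the medium contains mature protein.

5. We will calculate the processed fraction as mature peak area divided by the sum of mature and precursor areas. Mutant will be compared with wild type within each line, because baseline processing varies. Matrix retention of precursor may inflate the fraction.

6. Where a mature-sized peak persists, we will apply convertase and metalloproteinase inhibitors separately. We will then mutate the suspected backup site and confirm secretion, or identify the product's N-terminus.

7. We will assign signaling to the precursor only where mature protein is negligible, meaning too scarce to explain the response on a mature BMP4 dose curve. The assay must be sensitive enough to establish this. Otherwise, we will replace the donor line or construct.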